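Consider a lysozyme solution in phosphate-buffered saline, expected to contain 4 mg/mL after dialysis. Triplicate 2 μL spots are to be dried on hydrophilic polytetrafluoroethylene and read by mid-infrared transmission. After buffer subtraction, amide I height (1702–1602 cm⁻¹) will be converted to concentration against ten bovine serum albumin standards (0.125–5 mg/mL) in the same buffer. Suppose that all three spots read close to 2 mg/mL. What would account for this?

The three spots agree, which argues against a single spotting error. Both 2 and 4 mg/mL lie within the calibration range, and the sample and standards share a buffer.

One might wonder whether albumin is a fair standard for a much smaller protein with a different composition. To explain this result, lysozyme would have to give only half as much signal per milligram. Amide I arises mainly from backbone carbonyls, so the relevant quantity is the number of peptide bonds per unit mass. Lysozyme has 129 residues in 14.3 kDa, or about 111 Da each, while albumin has 583 in 66.4 kDa, or about 114 Da each. They therefore differ by only about 3%. Secondary structure and side-chain absorption can shift peak height somewhat, perhaps by 10–20% as a rough allowance, but that falls far short of a twofold difference.

The figure to question is the expected 4 mg/mL, which assumes a certain recovery and final volume. Lysozyme is small enough to escape through dialysis tubing with a cutoff near its own mass, such as the common 12–14 kDa grade. It can also adsorb or precipitate. Alternatively, a sample that began in concentrated salt, sugar or glycerol may have drawn in water.

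Multiplying the recovered volume by 2 mg/mL separates these possibilities. If the volume has doubled and the total mass is preserved, the sample was diluted. If the volume is unchanged, about half the expected protein is missing, and the membrane cutoff is the first thing to check.

The readings are low because the solution really contains about 2 mg/mL lysozyme, most likely following loss or dilution during dialysis.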